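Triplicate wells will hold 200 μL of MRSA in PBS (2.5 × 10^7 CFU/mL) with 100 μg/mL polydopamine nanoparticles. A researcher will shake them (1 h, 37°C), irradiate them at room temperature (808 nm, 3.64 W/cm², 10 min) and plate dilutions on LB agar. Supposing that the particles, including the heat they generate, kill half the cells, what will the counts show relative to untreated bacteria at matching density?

Your plates count whatever can still form a colony, so killing by the laser alone would look just like killing by the particles. It helps to picture the same well without polydopamine. Bacteria absorb very little at 808 nm, and water absorbs only about 1% over this depth. Assuming a 96-well plate, roughly 1.2 W enters the well and 10–15 mW is absorbed. That would warm it by about 10°C in ten minutes with no heat loss, and realistically by a few degrees. MRSA needs temperatures approaching 50°C to die appreciably in that time, so the laser alone should leave counts essentially unchanged, as a laser-only well would confirm.

Clumping could also lower counts without killing, but bare polydopamine and staphylococci are both negatively charged in PBS, so strong bridging is unlikely, and mixing before dilution should disperse loose clusters. Particles carried onto the agar will be heavily diluted and no longer irradiated.

You should therefore see about half as many colonies as in the untreated sample, corresponding to roughly 1.25 × 10^7 versus 2.5 × 10^7 CFU/mL, or a 0.3 log reduction. Plating 100 μL of a 10^-4 dilution would give about 125 colonies against 250.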